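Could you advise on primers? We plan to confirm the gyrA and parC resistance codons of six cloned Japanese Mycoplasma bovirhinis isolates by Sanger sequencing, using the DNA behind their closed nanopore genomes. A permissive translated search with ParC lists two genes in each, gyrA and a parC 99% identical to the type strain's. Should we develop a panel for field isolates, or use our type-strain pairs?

Carrying a reference assay over to wild material raises the question of whether it can see every version of the target, since unrecognised versions leave no signal. Many Japanese isolates have a divergent homolog, parC′, which needs its own reaction. A Ser80 change there can hide behind a wild-type parC read, so low fluoroquinolone susceptibility is missed.

That error requires a second homolog, though. Your genomes are complete, and a protein about 76% identical to ParC would certainly appear in a search that picks up the much more distant GyrA. These six have no parC′.

Use the type-strain pairs. Sequence both products, and predict low susceptibility where GyrA Ser83 and ParC Ser80 are both substituted. You can take a wild-type parC read at face value.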